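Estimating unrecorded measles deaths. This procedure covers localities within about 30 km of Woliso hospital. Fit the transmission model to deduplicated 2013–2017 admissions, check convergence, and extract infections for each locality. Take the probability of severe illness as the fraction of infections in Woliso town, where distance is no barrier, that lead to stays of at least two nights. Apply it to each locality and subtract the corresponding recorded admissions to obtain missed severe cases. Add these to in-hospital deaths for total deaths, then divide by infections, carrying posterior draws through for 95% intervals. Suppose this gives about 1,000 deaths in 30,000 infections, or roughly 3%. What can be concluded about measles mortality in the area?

At face value, measles killed about 1,000 people, and 3% is a believable fatality rate for rural Ethiopia. However, adding missed severe cases directly to deaths assumes that every one of them died. Severity here means only needing two nights in hospital, and many such patients would survive at home. If, for illustration, 900 of the total were missed cases and a quarter of them died, there would be 325 deaths, or about 1.1%. The posterior intervals omit this uncertainty entirely.

The 1,000 therefore holds only as a worst-case scenario. Report hospital deaths and missed severe cases separately, show totals across a range of untreated fatality rates, and use a household mortality survey to narrow that range.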